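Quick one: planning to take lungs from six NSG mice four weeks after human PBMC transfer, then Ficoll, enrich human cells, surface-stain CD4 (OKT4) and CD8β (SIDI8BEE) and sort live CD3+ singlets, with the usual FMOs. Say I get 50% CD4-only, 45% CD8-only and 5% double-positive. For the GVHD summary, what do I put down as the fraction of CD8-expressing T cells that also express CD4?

Let's put the denominator on the board first. The CD8-expressing cells are the 45% that are CD8-only plus the 5% that are double-positive, so we have 5 out of 50. Now we ask whether double staining means what we think it does.

CD4/CD8 phenotyping was built around blood lymphocytes, and it assumes that each event is one cell displaying its own proteins. Our cells come from inflamed lung, where activated T cells are in close contact, so they could acquire membrane fragments from their neighbours. FMOs wouldn't reveal that. However, transfer usually delivers a small share of the donor cell's protein, giving a dim shoulder, and it is most efficient between a T cell and the cell presenting its antigen, here largely a mouse cell. To halve our answer, about one in twenty CD8 cells would need enough borrowed CD4 to cross the gate, or a similar number of CD4 cells would need borrowed CD8β. That is possible, but unlikely for a clearly resolved population. Meanwhile, strongly activated human CD8 cells can make CD4 themselves, and xenogeneic GVHD supplies just that stimulation. Staining CD8β also avoids counting CD4 cells that have merely induced CD8αα.

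Blood also comes as a ready-made suspension, whereas lung has to be dissociated, which can leave clumps or, with some proteases, clip these markers. Our Ficoll step and live singlet gate deal with most debris and pairs, and well-separated CD4 and CD8 populations accounting for all the T cells argue against serious epitope loss.

So we put down 10%, calculated as 5/(45 + 5), and word it as "10% of CD8β-positive human T cells recovered from lung coexpressed surface CD4 at four weeks." The 5% figure is their share of all T cells. We calculate the ratio for each mouse and then summarise across the six.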